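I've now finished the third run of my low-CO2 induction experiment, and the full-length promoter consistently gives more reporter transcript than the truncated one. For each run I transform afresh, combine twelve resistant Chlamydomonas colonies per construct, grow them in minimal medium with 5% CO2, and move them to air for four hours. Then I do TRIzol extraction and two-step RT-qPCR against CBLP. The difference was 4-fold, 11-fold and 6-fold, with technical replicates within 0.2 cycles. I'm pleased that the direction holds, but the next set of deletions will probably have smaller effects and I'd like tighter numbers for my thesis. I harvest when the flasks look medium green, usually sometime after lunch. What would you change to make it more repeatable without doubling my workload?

I'd standardise the state of the cells at induction first. Your technical replicates are fine, but "medium green" can hide a severalfold range in density, which changes both shading and how quickly CO2 runs out. Dilute precultures to a measured starting density and induce at about 1 to 2 million cells/mL, using OD750 calibrated against one cell count. Fix the clock time too, especially on a light/dark cycle, because these genes vary strongly through the day.

The other big source is probably the pools. Insertion site and silencing make Chlamydomonas transformants vary enormously, so one or two strong expressers can dominate twelve colonies. Wash at least 100 colonies per construct off the plates, which is less work than picking, and keep the subsequent growth short and consistent. Keep your independent transformations, since they are your real replicates.

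Even large pools can be mostly non-expressers, which can hide small differences near background. This varies between labs, so check reporter activity in a plate of induced clones, and that your weakest pool amplifies well before untransformed and no-RT controls. If expressers are scarce, screen equal numbers per construct and pool the best five of each. Report that as a comparison of top expressers, alongside the fraction expressing.

Make the shift identical by spinning the cells down and resuspending them in air-equilibrated medium, with the same volume, light and bubbling or shaking each time. Chill and pellet promptly at four hours. Add one endogenous low-CO2 gene, such as CAH4 or LCIA, to the qPCR. If it varies between runs along with your reporter, look at the induction. If it is steady while the construct ratio moves, the pools are the likelier cause. You can try this on your existing cDNA before growing anything.

Run the full-length construct alongside every batch of deletions, and analyse the within-run differences in delta Cq. Your results span about 1.5 cycles, with a geometric mean of 6.4-fold, which is respectable, but that scatter would make a twofold effect hard to establish in three runs. Dropping to technical duplicates will help pay for a fourth or fifth run on the important comparisons.

If it stays noisy, split one pool into three flasks to measure how much comes from culture handling alone. For a long deletion series, a luciferase reporter would make extra replicates much cheaper.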